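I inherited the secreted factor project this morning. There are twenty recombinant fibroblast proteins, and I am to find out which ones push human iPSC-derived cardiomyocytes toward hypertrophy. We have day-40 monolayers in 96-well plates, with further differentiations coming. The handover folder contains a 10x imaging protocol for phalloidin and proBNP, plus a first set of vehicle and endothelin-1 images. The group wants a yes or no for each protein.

Ordinarily I would image everything and pursue whatever looks bigger or brighter, but that could discard proteins that induce NPPA or NPPB two- to fivefold. Even endothelin-1 may not enlarge these cells, and proBNP staining can overlook moderate responses too.

So all twenty get qPCR for both genes. First I must check that these small wells yield enough RNA. Then I will dose below toxicity for 24 hours without serum, alongside vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, which tells me whether a modest response is detectable.

I will subtract the average Cq of ACTB and 18S to get ΔCq, then compute 2^−(ΔCq treated − ΔCq vehicle). I want five differentiations, each counted once. My cutoff starts at 1.5-fold, a guess until I see the vehicle spread. A "no" needs two working controls and both upper confidence limits below that cutoff. Anything unclear gets rerun.

I don't know how well imaging works in our line, so I will photograph the controls too. My "yes" will mean signaling, with growth still unproven.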